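Dear student,

A glance at a pooled questionnaire score can suggest that a rubber hand's sidedness hardly matters when it is brushed alongside your visible hand. In fact, a wrong-sided hand feels less like yours, while touch apparently remains doubled. Averaging the steady answer with the changed one blurs the effect, as it would in any measurement.

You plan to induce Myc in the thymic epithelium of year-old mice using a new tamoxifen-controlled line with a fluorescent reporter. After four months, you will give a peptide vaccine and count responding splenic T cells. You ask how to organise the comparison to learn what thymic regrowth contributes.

You too would be averaging things that need not move together, with mice in place of questions. Any that fail to regrow would make regrowth seem less useful than it is. In the doxycycline-controlled model, only around a third regrow, and reporter expression doesn't distinguish them. Nobody knows why, and your line may differ.

So begin with unvaccinated pilot animals, scanning each by ultrasound and then counting its thymic cells. That gives you a size cutoff and your own response rate. Budget for at least triple the responders you need until you have that rate. Then scan everyone shortly before vaccination, and keep enlarged, unenlarged and tamoxifen-treated control mice apart in the analysis.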